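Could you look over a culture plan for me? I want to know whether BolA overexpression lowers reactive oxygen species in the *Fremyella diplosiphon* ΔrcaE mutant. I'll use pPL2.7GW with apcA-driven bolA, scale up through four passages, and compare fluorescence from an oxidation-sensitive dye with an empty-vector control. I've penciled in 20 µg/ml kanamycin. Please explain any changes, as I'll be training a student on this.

Change the kanamycin to 6 µg/ml. Around 20, this strain can look healthy early and then lyse after a few passages. At 6, it keeps growing and overexpressing.

Have your student pellet a sample at each passage and check for blue or pink supernatant, which signals lysis. Before the dye assay, blot for BolA alongside the empty-vector control. Also try untransformed ΔrcaE at 6 µg/ml, as exclusion of plasmid-free cells at that level is unproven. If it grows, monitor plasmid retention.

When you explain this, tell your student that the lysis is established but its cause is still open. Stronger selection might maintain more plasmid copies and drive BolA to a lethal level. Or the insert, the Gateway backbone or BolA might weaken resistance, leaving kanamycin itself to kill the cells. Survival at a lower dose fits both accounts, so your healthy cultures won't distinguish them. You don't need to settle that to proceed, since less kanamycin helps in either case. Run the whole scale-up at 6 µg/ml.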